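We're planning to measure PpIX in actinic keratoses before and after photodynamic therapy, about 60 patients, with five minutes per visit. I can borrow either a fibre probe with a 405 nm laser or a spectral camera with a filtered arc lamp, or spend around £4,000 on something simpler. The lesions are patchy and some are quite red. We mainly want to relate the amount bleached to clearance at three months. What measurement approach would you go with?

I'd borrow the spectral camera. With patchy lesions, moving a probe by a millimetre can look like bleaching, whereas images let you compare the same whole lesion each time.

Fix the distance with a spacer, darken the room and excite near 405 nm. Image before applying cream, just before illumination and immediately afterwards, with identical settings and brief exposures. Each time, take a white-light reflectance image to correct for redness, because blood absorbs the excitation and treatment increases erythema. Include a stable fluorescent reference, and trace each lesion on acetate so that you can find it at three months.

Fit PpIX, its photoproduct and skin autofluorescence, then average over the lesion. Choose absolute PpIX loss as the main predictor, with percentage loss secondary, since percentages become noisy in dim lesions. Account for lesion grade and multiple lesions per patient, and check whether bleaching adds anything to starting fluorescence.

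Pilot on five patients, first imaging clean PTFE to check the lamp for red leakage. Leakage can make the background rise with wavelength and may hide weak PpIX after treatment. If you see it, fit the 600 to 720 nm background as a straight line whose slope can take either sign, and check the residuals on untreated skin. If the camera is too slow or insensitive, use the probe at three to five mapped spots per lesion with light, consistent pressure. I'd only spend the money if the loan won't cover recruitment, in which case a 405 nm LED with a cleanup filter and a monochrome camera with 635 and 600 nm bandpasses should do.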